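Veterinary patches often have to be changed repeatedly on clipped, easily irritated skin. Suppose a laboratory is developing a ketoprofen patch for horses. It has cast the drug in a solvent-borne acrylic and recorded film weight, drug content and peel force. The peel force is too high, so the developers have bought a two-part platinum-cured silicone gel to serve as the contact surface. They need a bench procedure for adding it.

The decisive choice is where the gel sets. It should set on the acrylic, where the liquid can wet the surface and, most likely, anchor as it crosslinks. Transferring a ready-cured film seems safer for both drug and catalyst, but gives a poor bond that may leave the gel on the horse.

**Prepare the base.** The acrylic must be uniform and hold less than 1% solvent if the silicone is to cure reliably. Try an hour at 80 °C and measure what remains, for example by headspace gas chromatography. Tape the cooled film to a paper carrier with the acrylic exposed.

**Apply enough gel.** Mix the components at their specified ratio, 1:1 for Liveo MG 7-9850, and degas. That grade stays workable for about 30 minutes at 25 °C. Draw it down with a knife spanning more than the film's width, aiming for 15–20 mg/cm². Economizing here is risky, as coats around 10 mg/cm² or lighter may separate.

**Cure and weigh.** Allow 20 minutes in an 80 °C oven, or 10 minutes at 100 °C. Subtract the mass of an uncoated disc from that of a matching coated disc and divide by the area. For a 2 cm² punch, the target difference is 30–40 mg. Alter the gap if necessary.

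**Finish and inspect.** Cover the cured face with low-density polyethylene using a roller, and cut to size. Apply a few pieces to a test plate and lift them. Smearing or transfer means that solvent removal, thickness and cure need checking.

These conditions are borrowed from pirfenidone in DURO-TAK 87-2852, and the case against lamination rests on that system alone. Confirm on a small sheet that the gel sets over ketoprofen and stays attached. Then compare drug content and release before and after coating, because heat tolerance and passage through silicone differ among drugs.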